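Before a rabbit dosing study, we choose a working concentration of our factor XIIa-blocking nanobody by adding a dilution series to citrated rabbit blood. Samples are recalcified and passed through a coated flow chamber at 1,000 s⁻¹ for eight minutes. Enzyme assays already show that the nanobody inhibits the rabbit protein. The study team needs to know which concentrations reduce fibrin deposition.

A quick series on collagen alone could give a flat curve and make a useful concentration look ineffective, because untreated blood deposits so little fibrin there. Build the curve on collagen with immobilised tissue factor (TF), where factor XIIa can still contribute and the absolute reduction can be greater.

1. **Prepare both surfaces.** Spot 2 µL of fibrillar collagen I (50 µg/mL) twice, leave for one hour and rinse. Overlay the downstream spot with approximately 500 pM TF, then block. This position keeps its products from washing over the plain spot.
2. **Set the TF level in rabbit blood.** Titrate with vehicle and corn trypsin inhibitor (CTI), seeking vehicle fibrin growth mainly in the second half of the run. Increasing TF advances onset. This pilot is essential because the supporting human evidence is limited, results are mixed elsewhere, and rabbits may differ.
3. **Include references for every animal.** Run vehicle, the nanobody series, CTI (40 µg/mL in the collection tube), inactivated factor VIIa (1 µM), and both blockers, to show that each pathway contributes.
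4. **Recalcify immediately upstream of the chamber.** Add one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂ to ten parts blood. Earlier mixing invites clots in the tubing.
5. **Capture platelets and fibrin every two minutes.** Exclude platelet-bound fibrinogen by thresholding above it, and record first fibrin to detect delays.
6. **Check the assay before reading the curve.** TF must accelerate fibrin, inactivated factor VIIa must suppress it, and combined blockers must outperform each alone. If CTI is ineffective, revisit TF and confirm that CTI inhibits the rabbit enzyme.
7. **Plot absolute effects.** Per animal and concentration, calculate Δ = vehicle coverage − nanobody coverage, then Δ(with TF) − Δ(without TF). List baselines and avoid near-background percentages, which magnify noise.

Choose the concentration from the TF spot, where inhibition alone is no proof of off-target action. Venous shear, soluble TF and higher TF densities need separate validation.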